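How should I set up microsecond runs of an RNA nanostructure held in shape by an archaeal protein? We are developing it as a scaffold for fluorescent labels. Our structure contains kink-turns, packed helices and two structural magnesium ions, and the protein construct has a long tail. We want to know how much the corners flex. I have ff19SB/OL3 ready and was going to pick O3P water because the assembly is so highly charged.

Motion in a trajectory depends on the water model as well as the molecule, so a flexible corner can be a simulation artifact. Fixed charges do tend to overstabilize electrostatic contacts, but polarizable O3P with ff19SB/OL3 can disorganize a bound protein within hundreds of nanoseconds. OPC can disrupt interfaces and intricate RNA folds later, often beyond 500 ns.

1. List the vulnerable parts, including your tail, long loops, magnesium sites and RNA tertiary contacts.
2. Most importantly, prepare two fixed-charge systems with matching ion parameters: ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. The second gives tighter interfaces and may better preserve the 2′-OH contacts in your kink-turns.
3. Restrain the structural magnesium.
4. Add at least 10 Å of water padding and 0.15 M salt. Minimize, then equilibrate with restraints on the whole solute, then heavy atoms, then backbone, then none.
5. Collect about four 500 ns replicas per system before going longer. For OPC, you can use NPT at 310 K with hydrogen mass repartitioning and 4 fs steps.
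6. Watch interface and tertiary contacts for the entire run. Early stability guarantees nothing about the next microsecond.
7. Examine separate protein and RNA RMSDs, per-residue fluctuations and metal distances. High, widely scattered protein RMSD is a warning, whereas a tight, shifted peak may be relaxation. View mobile regions and inspect principal component loadings, since apparent flexing may just be the tail unraveling.
8. Count interface hydrogen bonds twice, at under 3.0 Å and over 135°, and at under 3.5 Å and over 120°. The definition alone can roughly double a count, so compare only matching definitions.

If a corner opens in just one setup, report that as model-dependent. The evidence covers few complexes, and stability does not prove accuracy, so compare with solution data if possible.

For more conformations, try fixed-charge enhanced sampling. If polarization is essential, consider AMOEBA, but expect roughly 75-fold slower runs and watch its long loops too.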